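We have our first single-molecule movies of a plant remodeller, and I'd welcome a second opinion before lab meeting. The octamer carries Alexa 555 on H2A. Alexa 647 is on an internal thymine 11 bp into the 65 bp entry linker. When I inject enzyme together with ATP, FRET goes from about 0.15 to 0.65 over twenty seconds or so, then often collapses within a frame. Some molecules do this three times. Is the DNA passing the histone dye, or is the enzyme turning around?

It may be doing neither. Your acceptor is being dragged into the tightly wrapped core, and it could be stalling the DNA until it slips back. Also, because enzyme and ATP arrive together, you cannot yet separate binding from motor action. I would work in this order.

First, run a sliding reaction on the very construct you image, alongside one without dyes and one labelled on the exit side. Match the linkers and reaction conditions. On a native gel, compare where the products migrate and calculate product intensity over total nucleosome intensity. Poorer conversion of your construct implicates the label.

Second, collect movies of bare nucleosomes, then with enzyme only, enzyme plus a non-hydrolysable ATP analogue, and enzyme plus ATP. Binding alone can take tens of seconds, reach about half the amplitude and collapse just as often. Score peak heights and collapse frequencies in a single H2A labelling class, rejecting blinks and bleaches. Hydrolysis gets credit only for what ATP adds beyond the controls.

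Third, look at where each collapse lands. Repeated one-frame returns to 0.15 point to slipping back more than to passing the donor.

Fourth, match your claim to the outcome. If the label reduces sliding, say that DNA is pulled inward and the collapses may be aborted attempts caused by the dye, leaving out bidirectionality and processivity. If sliding is unaffected and collapses need ATP, both of your explanations remain open. At lab meeting, flag both dye interference and binding as untested.

Fifth, use an exit-side acceptor to measure productive steps. Keep the 65 bp entry linker, since a very short one may not support sliding.

Labs disagree about obstruction, and the case for it comes from one enzyme and one dye position, with sterics only a plausible cause. Try another dye or attachment and see whether gel conversion and collapses change together. Moving the dye farther out cannot settle this alone, because blockage and continued travel would both give a similar peak after a longer wait.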